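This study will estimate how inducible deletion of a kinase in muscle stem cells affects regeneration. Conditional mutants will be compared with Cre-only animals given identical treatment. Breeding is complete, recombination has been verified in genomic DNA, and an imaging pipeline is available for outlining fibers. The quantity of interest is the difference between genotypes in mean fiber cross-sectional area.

The injury schedule will depend on protein measurements. Long-lived proteins such as CaMKII can remain in nondividing satellite cells three months or more after deletion, pulling estimates toward zero despite a lengthy wait. Because that evidence is preliminary and targets differ, we will first assay freshly isolated satellite cells after tamoxifen. If the protein is absent, we will injure once.

Otherwise, six consecutive daily doses and weekly maintenance will precede a depleting cardiotoxin injury at week 8. After eight weeks of regeneration, myoblasts from a validation cohort's injured muscles must show protein loss on a western blot against controls. Residual signal will halt the study while we investigate incomplete recombination and fibroblast contamination. Following confirmation, the same muscle will be reinjured in all remaining animals.

The primary endpoint will be whole-section fiber area 14 days after reinjury. Each mouse will contribute one mean, with six to eight mice per genotype initially planned. We will report the difference and its 95% confidence interval alongside pre-reinjury fiber sizes and Pax7-positive counts. Effects will be attributed to deletion in stem cells and rebuilt fibers together.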